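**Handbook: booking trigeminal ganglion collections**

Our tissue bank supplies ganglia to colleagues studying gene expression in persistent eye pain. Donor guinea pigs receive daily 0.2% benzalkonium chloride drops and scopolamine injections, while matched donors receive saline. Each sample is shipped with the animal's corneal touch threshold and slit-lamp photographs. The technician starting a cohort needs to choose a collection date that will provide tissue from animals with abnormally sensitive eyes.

Under this regimen, corneas pass through near-anesthesia around day 10 before becoming hypersensitive by day 21.

1. Book collection for about day 21, because earlier tissue may represent acute injury.
2. Maintain both agents until collection, since the reversal happens during continued exposure.
3. Keep numb animals enrolled, subject to veterinary checks and humane endpoints, because numbness usually passes but ulcers can worsen.
4. Before collecting, confirm persistent dryness, largely resolved ulcers and edema, and greater sensitivity than saline donors. The timing rests on limited evidence, so postpone if these conditions are unmet.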